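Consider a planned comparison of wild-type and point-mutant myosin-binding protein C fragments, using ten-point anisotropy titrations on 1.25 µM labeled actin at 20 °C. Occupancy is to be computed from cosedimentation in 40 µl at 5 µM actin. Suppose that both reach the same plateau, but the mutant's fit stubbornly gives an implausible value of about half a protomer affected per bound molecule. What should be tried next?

Begin with the input that was inferred from another set of conditions. Binding parameters may not apply beyond the mixture used to estimate them, and a later fit absorbs their error into its own result.

Here, occupancy overstated twofold would turn one protomer per molecule into about a half, suggesting a defect that the mutant lacks. Errors of that size can affect one fragment and spare another, although the evidence is narrow and no mechanism is established. Further preparations would repeat the bias. Nor is neglected depletion the explanation, since that would understate binding.

The next experiment is to measure occupancy for both proteins at the spectroscopic actin concentration. Pellet 160 µl at 1.25 µM for all ten additions, keeping label, phalloidin, buffer and temperature the same. Overlay the computed curves to expose any discrepancy, then refit using only the measured occupancies.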